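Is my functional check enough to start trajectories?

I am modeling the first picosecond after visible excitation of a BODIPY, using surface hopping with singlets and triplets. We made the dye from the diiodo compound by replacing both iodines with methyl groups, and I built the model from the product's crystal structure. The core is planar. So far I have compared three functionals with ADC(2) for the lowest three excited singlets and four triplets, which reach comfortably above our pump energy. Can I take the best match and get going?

Spin–orbit coupling between ππ* states of a planar dye is weak, a few cm⁻¹ at most, and large values need a change of orbital orientation, especially on a heavy atom. Iodine attached to the π system supplies exactly that. Excitations from its in-plane lone pair can couple to ππ* states by hundreds of cm⁻¹ or more, so they matter even far above S1. They also have charge-transfer character, and B3LYP places them much too low. For such a dye, you would have to extend both the benchmark and the dynamics to those states and the C–I σ* states.

Both of your iodines were replaced by methyl groups. The molecule you are simulating has no iodine lone pairs and no C–I bonds, so your ordinary benchmark is the appropriate one. Finish it like this:

1. Confirm that all the methods used the same geometry and basis, preferably of triple-zeta quality. If the trajectories will use the Tamm–Dancoff approximation, the TDDFT benchmark should too.
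2. Pair the states by their orbitals, since root numbers can swap between methods.
3. Choose the functional that best reproduces the ordering and spacing of the accessible singlets and triplets. Compare its bright band with your absorption spectrum, remembering that TDDFT commonly puts the BODIPY S1 a few tenths of an eV too high.
4. Repeat the comparison at a few geometries on the way to the S1 minimum and along a bend of the core.
5. Include the states that are accessible at your pump energy, with a small margin, and run a few trial trajectories to check energy conservation.

Then launch the full set. Expect essentially no triplet population within a picosecond. That is normal for a simple BODIPY without heavy atoms, and it gives you no reason to search for higher roots.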